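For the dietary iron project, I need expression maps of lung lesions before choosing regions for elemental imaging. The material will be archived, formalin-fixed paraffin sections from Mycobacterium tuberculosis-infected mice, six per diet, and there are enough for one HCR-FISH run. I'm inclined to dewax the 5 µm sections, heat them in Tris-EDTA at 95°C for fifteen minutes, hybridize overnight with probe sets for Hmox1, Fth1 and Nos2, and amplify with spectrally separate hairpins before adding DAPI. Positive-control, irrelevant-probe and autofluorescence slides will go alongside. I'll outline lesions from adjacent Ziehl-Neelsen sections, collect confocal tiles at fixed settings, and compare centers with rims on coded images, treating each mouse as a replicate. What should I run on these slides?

Archived RNA will be fragmented, but each HCR probe pair needs only about fifty bases, so pieces a few hundred bases long should still bind. Long fixation could reduce access, though heat retrieval on 5 µm sections is a reasonable treatment, and an untested protease step could cost me tissue in my only run. The positive control should reveal a general failure. Red cells, necrotic debris and iron-associated pigment could imitate a regional or dietary difference, but my autofluorescence and irrelevant-probe slides already address that.

Borrowing outlines from adjacent sections seems safe, since a 5 µm offset is tiny against lesions hundreds of micrometers across. I can match centers and rims, though not individual cells. Abundant Fth1 may merge into continuous signal, which still suits a regional intensity comparison, and DAPI will show whether a dim center simply lacks cells.

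What could hurt is carrying these same sections into elemental imaging. Half a square centimeter at this thickness is at most about 0.25 mg of tissue, holding perhaps a few tenths of a nanomole of iron. A 50 mL bath of 1 mM EDTA contains 50 µmol of chelator, around a hundred thousand times more. I can't say how much ferritin iron would leave in fifteen hot minutes, but loosely bound metal is likely to move, and the overnight incubations and washes add opportunity. Uneven loss could then look like biology. That has no bearing on the expression maps themselves, so it gives me no reason to alter retrieval.

I'll run the HCR and its controls as planned, first setting aside one neighboring section per mouse, untouched by retrieval or staining, for elemental imaging. The regions I choose can then be transferred to it using lesion outlines, airways and vessels.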